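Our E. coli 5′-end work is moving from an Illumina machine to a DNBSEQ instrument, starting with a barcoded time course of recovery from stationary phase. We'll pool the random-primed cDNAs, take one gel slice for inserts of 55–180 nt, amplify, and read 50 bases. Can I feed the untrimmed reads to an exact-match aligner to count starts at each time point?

First scan each barcode's raw reads for the 3′ adapter used on the new platform. Inserts well below the gel cutoff can remain in a library, and any sequencer that reads past them enters adapter. Exact whole-read matching then loses their starts.

Where adapter is common, set aside the reads that match, clip one 3′ base from the others, and repeat. Try 14–16 nt as the lower limit, retaining lengths where real reads clearly beat shuffled controls. Some loci may yield mainly short inserts, so follow each start through time with separate counts for each matched length.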